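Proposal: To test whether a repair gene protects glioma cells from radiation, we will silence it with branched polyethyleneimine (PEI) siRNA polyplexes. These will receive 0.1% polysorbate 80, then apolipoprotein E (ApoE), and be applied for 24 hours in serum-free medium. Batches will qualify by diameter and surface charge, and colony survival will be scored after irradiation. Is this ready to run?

Review: Serum nucleases are the usual objection, but your medium has no serum. My concern is that you certify delivery from the carrier's appearance, which can stay normal when a later step fails. In fly testes, the cones that separate sperm can travel normally without wrapping each sperm in membrane, so watching them overstates success.

Diameter and charge are your travelling cones, and cell entry is the unobserved step. If it fails, unchanged survival would wrongly suggest that the gene offers no protection.

The plan needs changing, because polysorbate precoating, although established for solid nanoparticles, can reduce polyplex uptake to that of free siRNA while both your checks pass. Breakup in medium is a possible, unproven explanation.

Omit the surfactant and add ApoE directly, at 12.5 µg/mL for one hour at room temperature. Qualify batches by uptake and knockdown. With PEI, expect only about 15% extra uptake and perhaps no useful silencing. A hydrophobic nylon-3 polymer gains more from ApoE, so consider switching before you irradiate anything.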